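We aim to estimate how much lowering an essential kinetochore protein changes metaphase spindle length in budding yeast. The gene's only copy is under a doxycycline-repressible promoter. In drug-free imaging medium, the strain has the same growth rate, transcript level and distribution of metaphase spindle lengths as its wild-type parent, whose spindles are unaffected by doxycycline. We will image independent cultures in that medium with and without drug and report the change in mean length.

The untreated conditional strain will serve as the control.

That choice can mislead when a strain relying on one repressible copy is already defective in the trait under study. This happens with one essential Candida albicans gene despite normal growth and transcript, and the within-strain comparison then understates the gene's role. What settles the matter is whether the trait itself matches wild type. Here, untreated spindle length matches the parent in the medium we will use. There is no baseline gap for a native-promoter add-back to explain, so the analysis will proceed in the ordinary way.

1. We will choose a doxycycline dose that lowers the transcript while largely preserving growth, confirming both in this strain.

2. Each independent culture will be split in two. One half will receive doxycycline and the other an equal volume of solvent, with all other handling identical.

3. Both halves will be imaged in the same session, using the same criteria to identify metaphase cells and measure their spindles.

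4. For each culture, we will calculate mean spindle length in the untreated half, U, and in the repressed half, R. The absolute change is R − U, and the percentage change is 100 × (R − U)/U.

5. We will average these paired changes and give a confidence interval, treating cultures as the replicates. The remaining transcript level will be stated alongside, since the estimate describes partial repression.

The report will note the agreement between untreated and parental spindle lengths, because that is what justifies the control, and will make no claim that other traits are normal. Since doxycycline does not alter the parent's spindles, no correction for the drug itself is needed. We will report the repressed-minus-untreated difference as the effect of lowering this protein on spindle length.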